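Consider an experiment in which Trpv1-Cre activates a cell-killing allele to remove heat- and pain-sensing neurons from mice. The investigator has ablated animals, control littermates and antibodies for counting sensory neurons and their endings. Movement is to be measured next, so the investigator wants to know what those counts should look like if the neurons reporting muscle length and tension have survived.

Recombination is permanent, so any cell that once expressed Trpv1 is at risk. Embryonic proprioceptors express different genes according to their target muscle, and those expressing Trpv1 supply the back.

Let a ganglion contain N proprioceptors, of which a share s is back-type. If a fraction k of these dies, N(1 − sk) remain, and the observed fractional loss is sk.

At L3-L4, s is roughly 0.1, so k = 0.5 yields only 5%. At mid-thoracic levels, s is roughly 0.6, yielding 30%. Among a leg muscle's afferents, s is zero, so a normal count says nothing about k.

It follows that one must sample where s is large. Against littermates, count parvalbumin/Runx3 neurons at T6-T9, innervated spindles and tendon organs in erector spinae, and VGLUT1 boutons on ChAT-positive median motor column neurons, which these afferents contact. Use absolute numbers. Lumbar ganglia, leg muscle and the lateral column provide the comparisons.

The value of k is not established. A reporter cross estimates the expected sk as the labeled fraction of proprioceptors at each level.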